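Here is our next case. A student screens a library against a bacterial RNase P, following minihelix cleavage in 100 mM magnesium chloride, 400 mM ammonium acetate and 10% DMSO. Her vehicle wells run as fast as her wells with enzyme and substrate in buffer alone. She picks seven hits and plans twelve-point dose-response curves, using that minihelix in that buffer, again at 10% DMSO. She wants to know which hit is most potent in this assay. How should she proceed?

Ordinarily you keep the screening solvent, and that habit can fail when the substrate and buffer change. Move to a pre-tRNA mimic with less magnesium and salt, and DMSO tolerance can shrink from roughly 30% to 2%, making PEG 200 worth considering. But look at her plan. She is keeping both the minihelix and the buffer, and her controls already show that 10% costs no activity there. So she should go ahead in DMSO, hold it constant across the dilutions, measure initial rates and fit her seven curves.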